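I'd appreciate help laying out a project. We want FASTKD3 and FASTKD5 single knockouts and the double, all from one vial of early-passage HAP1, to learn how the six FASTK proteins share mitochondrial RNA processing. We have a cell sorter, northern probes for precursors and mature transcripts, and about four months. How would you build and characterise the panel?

You will be reading that panel as zero, one or two members missing, so the argument rests on those counts. Counting edits gives the right number only if everything was present initially and the untouched parts stay put. A deficiency in the common ancestor passes unnoticed through every comparison.

Both conditions can fail in HAP1. Certain stocks lack FASTKD2, though the evidence is mixed across labs. Your singles would then be short of two members and your double of three, which could hide compensation. In addition, knocking out either FASTKD3 or FASTKD5 can reduce the other protein, so you might credit one with its partner's work.

Start with cells from that vial, before designing any edits. Test all six members by RT-PCR and western blot, using both total lysate and a mitochondrial fraction with its own loading control. Include expressing cells, such as 143B for FASTKD2. Should FASTKD2 be missing, either state that background and confine your conclusions to the other five, or restore it in the parent and across the panel.

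Then make the knockouts and repeat the blots, adding MRPP1 and ELAC2, which can drop when FASTKD5 is lost. Look for increases too. Before assigning any RNA change to one gene, see whether adding that gene back also resets the other proteins.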